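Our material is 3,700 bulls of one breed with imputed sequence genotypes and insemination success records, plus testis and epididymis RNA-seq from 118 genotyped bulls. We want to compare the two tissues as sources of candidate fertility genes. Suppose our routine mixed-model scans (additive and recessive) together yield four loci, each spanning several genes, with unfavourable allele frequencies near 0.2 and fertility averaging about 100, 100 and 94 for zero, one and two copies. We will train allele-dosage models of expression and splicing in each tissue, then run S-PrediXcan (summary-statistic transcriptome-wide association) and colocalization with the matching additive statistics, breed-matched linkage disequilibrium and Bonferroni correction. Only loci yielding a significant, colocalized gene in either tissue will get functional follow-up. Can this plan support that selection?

Your mixed models and breed-matched linkage disequilibrium address relatedness and reference mismatch. The 118 RNA-seq bulls will limit you to fairly strong regulatory effects, but at a frequency of 0.2 you expect about 38 heterozygotes, enough to learn such effects.

Dosage coding, however, also assumes that one copy does half as much as two. That may suit expression, but fertility of 100, 100 and 94 is recessive. Under Hardy-Weinberg proportions, 32% of bulls carry one copy with no loss, and only 4%, about 148, are affected. The share of this signal captured by an additive test is 2q/(1+q), or one third.

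Would that loss matter? A locus with a recessive chi-square of 36 would have an additive value near 12. Bonferroni correction over, say, 20,000 tests requires about 22. S-PrediXcan combines those additive statistics, so even a model perfectly tagging the causal variant would probably fail there, and colocalization would inherit the weakened signal. You would need a recessive value around 66 just for even odds of passing the first test. Some loci may be that strong, but the means alone do not establish it.

A true gene could therefore fail in both tissues simply because expression falls with each copy while fertility suffers only below a threshold. Training recessive expression models would not solve this, as you expect only five homozygotes. A recessive coding variant might also leave no RNA signal at all.

The plan can nominate genes, but it cannot safely exclude loci. Keep all four for follow-up, and rank genes and tissues by whether the variants fine-mapped under recessive coding coincide with your dosage-based expression and splicing signals, treating S-PrediXcan as supporting evidence.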